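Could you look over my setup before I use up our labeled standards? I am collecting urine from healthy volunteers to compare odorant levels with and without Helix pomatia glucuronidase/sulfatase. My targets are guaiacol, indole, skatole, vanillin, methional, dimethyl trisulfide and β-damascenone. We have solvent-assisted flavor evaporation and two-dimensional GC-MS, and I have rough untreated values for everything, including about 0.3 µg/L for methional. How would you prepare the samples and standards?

The most important choice is how much standard goes into the digests. Methional, dimethyl trisulfide and damascenone look as though the enzyme should leave them alone, yet they can climb ten- to thirtyfold. Spiking by structure would put them above your curve.

1. Make one standard mixture for untreated urine and another for digests. Plan on increases of roughly 3 times for skatole, 10 for methional and vanillin, 15 for dimethyl trisulfide, 30 for damascenone, and 600 for indole and guaiacol.

2. Multiply untreated concentration by urine volume, and for digests multiply again by that factor. Your methional needs 15 ng for 50 mL untreated, and about 30 ng for just 10 mL treated.

3. Take 50 mL of fresh urine for direct extraction. Mix another 10 mL with 10 mL of pH 5 acetate buffer and 0.2 mL of enzyme (at least 100,000 units/mL), and hold it at 37 °C for 15 hours.

4. Spike the digests after incubation, since earlier addition may change results for reactive compounds. Stir each spiked sample with dichloromethane for 30 minutes, then run your evaporation step.

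5. Calibrate from 1:5 to 5:1 analyte to standard. Try several individual urines first and move the spikes toward 1:1. Keep spare standard for reruns, because people can differ by nearly a hundredfold.

6. Look for coelution afresh in the digests, where new peaks can hide trace compounds even on your instrument.

7. Investigate surprising rises with urine incubated without enzyme, enzyme in buffered water, and a digest containing azide to suppress bacteria.

8. Describe the gains in the sulfur compounds and damascenone as released or formed by treatment, because their precursors are unknown.

The evidence behind these factors is thin, particularly for damascenone, so let your pilot overrule them. Measure them again if you change the enzyme, incubation, diet or donor population.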